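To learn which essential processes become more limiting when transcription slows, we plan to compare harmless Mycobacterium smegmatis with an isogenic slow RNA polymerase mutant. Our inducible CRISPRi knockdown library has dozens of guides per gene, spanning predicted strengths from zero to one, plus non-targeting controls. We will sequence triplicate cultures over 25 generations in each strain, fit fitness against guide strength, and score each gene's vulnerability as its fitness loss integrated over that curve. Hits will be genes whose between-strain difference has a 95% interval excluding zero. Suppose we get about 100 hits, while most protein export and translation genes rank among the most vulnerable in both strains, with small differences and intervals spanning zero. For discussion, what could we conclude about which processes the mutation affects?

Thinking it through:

Your hits and your non-hits carry rather different amounts of information. A slower strain completes fewer doublings per day, which could distort every depletion rate, but comparing over 25 generations against non-targeting controls largely handles that. Chance matters more, since 95% intervals would flag about 30 of 600 unaffected genes, or 300 of 6,000, unless your model shrinks the estimates. Hits clustered in a pathway therefore deserve more trust than isolated ones.

The mutation could also alter knockdown itself, because dCas9 works by obstructing RNA polymerase. That should shift many unrelated genes in the same direction, so it would be a poor explanation for changes confined to particular pathways.

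Now consider what happens to cells carrying guides against translation or export genes. These genes are so vulnerable that even modest knockdown can severely slow growth. A clone growing at half the population's rate falls behind by 12.5 doublings over your experiment, or nearly 6,000-fold, so a few hundred starting reads become zero. If the mutant makes that clone sicker still, you also count zero. Earlier samples help, but once growth stops in both strains, there is no further growth to lose. With most guides at that floor, the two integrated scores will be nearly identical. Any real difference is squeezed into the weakest guides, which contribute little of the area and whose strengths are only predicted. The screen therefore risks being least sensitive for the very processes that were already most limiting, and translation is physically and kinetically tied to transcription.

I would conclude that pathways with consistent hits are good candidates for altered dependence, while translation and protein export remain unresolved and could well be more limiting too. I am fairly confident that these scores cannot show they are spared. Before discussing them further, compare their weakest guides between strains at the earliest time points available, where counts are still measurable, and describe your hit list as a partial picture of what the mutation affects.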